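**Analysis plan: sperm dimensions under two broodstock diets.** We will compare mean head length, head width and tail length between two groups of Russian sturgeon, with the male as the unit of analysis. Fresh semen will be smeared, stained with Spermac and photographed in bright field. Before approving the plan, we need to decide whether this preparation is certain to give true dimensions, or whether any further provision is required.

We will use the complete Spermac protocol and verify it against unstained cells. It can be expected to give clear, measurable heads and tails in this material, although fixation may shrink cells slightly. Standard Diff-Quik and two-minute eosin are excluded because they swell heads, and five-second versions because they leave tails too faint.

**Preparation.** Smears will receive 5 minutes in fixative, 15 minutes of air-drying at 37 °C, and 1 minute in each of A, B and C. A tap-water wash will follow each stain, and slides will be air-dried. No step will be altered.

**Verification.** One sample will be divided among Spermac, our usual stain and an unstained, unactivated phase-contrast mount. About 30 heads and tails from each will be measured on coded images. Relative to unstained cells, larger heads will suggest swelling, smaller heads shrinkage, and shorter tails unseen or broken tips. Small differences may reflect drying or phase halos.

**Analysis.** We will report any offset and compare the diets using each male's mean Spermac measurements.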